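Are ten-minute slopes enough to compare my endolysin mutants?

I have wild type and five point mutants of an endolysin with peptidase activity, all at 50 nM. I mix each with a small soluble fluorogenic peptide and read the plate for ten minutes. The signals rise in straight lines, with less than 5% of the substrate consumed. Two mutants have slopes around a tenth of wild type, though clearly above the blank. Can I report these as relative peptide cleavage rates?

Fit a straight line to each trace and use those initial rates, just as you planned. Subtract the slope of the substrate-only blank, divide by the corrected wild-type slope, and report the ratio with its replicate spread. State the enzyme and substrate concentrations, buffer and temperature. For absolute rates, convert fluorescence with a product standard curve made under the same conditions.

Short endolysin runs become a problem when the signal is the turbidity of whole cells. There, a weakened enzyme can show almost nothing for an hour or more before rapid lysis, possibly because wall damage has to accumulate. Those experiments call for at least three hours of recording, with lag and maximal rate given separately.

Your substrate is a soluble peptide, so cleavage produces signal directly and nothing has to burst. The straight traces and low substrate consumption are what an initial-rate analysis requires, and ten minutes is enough. Describe the two mutants as cleaving this peptide at about a tenth of the wild-type rate, without extending that figure to bacterial killing.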